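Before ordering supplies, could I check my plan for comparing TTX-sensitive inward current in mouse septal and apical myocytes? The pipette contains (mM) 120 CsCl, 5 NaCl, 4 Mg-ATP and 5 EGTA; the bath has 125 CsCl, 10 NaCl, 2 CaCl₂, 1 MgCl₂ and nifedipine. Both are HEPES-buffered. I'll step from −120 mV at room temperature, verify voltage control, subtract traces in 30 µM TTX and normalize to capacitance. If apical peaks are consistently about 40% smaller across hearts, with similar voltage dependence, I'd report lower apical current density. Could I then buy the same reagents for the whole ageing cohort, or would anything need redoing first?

The quantity of interest is TTX-sensitive current per unit membrane, and the record is a subtracted peak divided by capacitance, so I want to see whether anything could separate the two differently in apex and septum.

With 10 mM sodium outside and 5 mM inside, reversal should be near +18 mV, assuming pH is adjusted without adding sodium. That leaves a measurable inward current small enough to clamp. Series resistance could distort it, but voltage control is being verified. Holding at −120 mV should restore nearly all availability, and similar voltage dependence argues against a gating shift masquerading as a 40% loss.

Next I wonder about the subtraction. Nav1.5 is half blocked by roughly 1 to 2 µM TTX, so 30 µM should remove around 95%, and the remainder is far too small to explain the difference. A highly resistant channel such as Nav1.8 would be subtracted away, but that lies outside a claim about TTX-sensitive current, and any sizeable contribution would be visible in the traces recorded in toxin. Caesium suppresses potassium currents, nifedipine suppresses L-type current, and stable leftovers cancel. Calcium partly blocks sodium channels, but both regions see the same concentration.

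Could the denominator mislead? Regional differences in cell size or tubules would alter capacitance, yet current per capacitance is exactly what is being reported. Uneven digestion is possible, although consistent results across hearts with preserved gating give me little reason to favour damage as the explanation.

I am fairly confident the plan is sound. With hearts as the replicates, that result would support lower apical TTX-sensitive current density under these recording conditions. Nothing needs redoing first, and I would buy the same reagents for the ageing cohort.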